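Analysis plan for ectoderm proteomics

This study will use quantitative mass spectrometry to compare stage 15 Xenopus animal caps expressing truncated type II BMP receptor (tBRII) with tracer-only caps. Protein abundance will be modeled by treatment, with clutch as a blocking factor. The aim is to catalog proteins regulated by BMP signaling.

Because tBRII also suppresses Activin/Nodal signaling, this contrast alone cannot identify BMP-specific changes. Since results are inconsistent between laboratories, we will first blot our own caps for phospho-Smad2 and phospho-Smad1/5/8. If both decrease, we will try lower doses, without assuming that a selective one exists, and then 20 µM dorsomorphin, checked the same way. Proteins will be classified as BMP-regulated only if the treatment reduces phospho-Smad1/5/8 while preserving phospho-Smad2. Otherwise, we will list them as responding to combined BMP and Activin/Nodal inhibition.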